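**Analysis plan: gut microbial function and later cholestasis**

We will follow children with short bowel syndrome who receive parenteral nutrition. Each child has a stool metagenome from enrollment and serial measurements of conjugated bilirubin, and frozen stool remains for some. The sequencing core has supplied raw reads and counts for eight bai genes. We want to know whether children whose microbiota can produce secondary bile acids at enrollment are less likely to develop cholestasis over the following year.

Exposure will be defined by baiE, requiring two independent fragments. Detecting baiG or baiI strengthens a call, but their absence will not reverse it. We will not count baiA, baiB, baiCD, baiF or baiH toward exposure, because all five can occur in nonproducers, which would blur any association with cholestasis.

To limit false negatives, references will span Clostridium scindens, uncultured Oscillospiraceae, Dorea sp. AM58-8 and Eubacterium sp. c-25. Simply relaxing cutoffs could admit baiE-like genes outside complete operons.

This rule lacks independent validation, so we will check it against bile acids in the frozen stool before modeling time to cholestasis.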